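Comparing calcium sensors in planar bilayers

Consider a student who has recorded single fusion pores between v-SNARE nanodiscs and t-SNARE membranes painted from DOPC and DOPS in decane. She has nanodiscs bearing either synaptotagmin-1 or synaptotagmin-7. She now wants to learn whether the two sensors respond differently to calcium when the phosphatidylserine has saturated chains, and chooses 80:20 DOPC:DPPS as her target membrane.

A painted bilayer reliably receives only dissolved lipid, and DPPS dissolves poorly in decane. Returning to DOPS would abandon the question, so the lipid must arrive in water. Mix 5 µL of 30 mM aqueous lipid with 1 µL of t-SNARE liposomes, and dry it across the aperture under vacuum for 60 minutes. Rehydrate by filling the cup, press buffer through the plug, fill the opposite chamber, and reseal with a brush wetted in plain decane. Prepare DOPS controls likewise. Incorporation is only inferred, so check that DPPS silences the calcium response of synaptotagmin-1 while sparing that of synaptotagmin-7.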